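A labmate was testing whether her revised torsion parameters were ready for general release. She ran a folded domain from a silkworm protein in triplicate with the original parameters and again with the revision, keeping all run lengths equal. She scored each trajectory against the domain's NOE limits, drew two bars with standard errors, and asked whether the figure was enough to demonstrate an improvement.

It is not enough. NOEs report on ensembles, so individual runs can overstate violations. She should combine each triplicate's frames, calculate R = ⟨r^−p⟩^(−1/p), and average max(0, R − limit) across restraints, using p = 3, or 6 for windows greatly exceeding the tumbling time. Large violations concentrated on one residue warrant an assignment check, as they could tip the comparison.

Her error bars also ignore how much proteins differ. Claiming general improvement takes dozens of proteins, several metrics to expose trade-offs, and a mixed-effects model with parameter set fixed and protein random.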